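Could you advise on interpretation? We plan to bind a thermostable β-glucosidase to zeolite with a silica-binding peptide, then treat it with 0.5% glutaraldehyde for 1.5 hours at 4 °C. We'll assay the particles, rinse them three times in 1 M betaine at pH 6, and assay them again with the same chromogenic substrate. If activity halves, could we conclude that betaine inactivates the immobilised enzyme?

Between your two readings, an attached layer meets a new solution that is then thrown away. Whenever that solution can loosen the attachment, a smaller signal may just mean that less material remains. Cultured intestinal glands do this in magnesium-free buffer. They detach, probably because their adhesion proteins need magnesium, and those lost in washes take their hormone signal with them.

Your enzyme stands where those glands do. Betaine elutes the peptide, and zeolite offers no amines for covalent anchoring, so only enzyme tied into a protein network stays. A halving is about what leaching alone would produce. You could be reporting inactivation while discarding active enzyme.

So you couldn't draw that conclusion. A short, cold treatment at 0.5% crosslinks too little, and it can take about 10% to stop elution. Resuspend 5 mg of loaded zeolite in 40 µL of 25% glutaraldehyde plus 60 µL of buffer, keep your time and temperature, and wash three times. Repeat the betaine exposure with an uncrosslinked control, assaying the starting material, every eluate and the final particles. Activity in the eluates means leaching. Only a shortfall in the total would give you a reason to investigate inactivation.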